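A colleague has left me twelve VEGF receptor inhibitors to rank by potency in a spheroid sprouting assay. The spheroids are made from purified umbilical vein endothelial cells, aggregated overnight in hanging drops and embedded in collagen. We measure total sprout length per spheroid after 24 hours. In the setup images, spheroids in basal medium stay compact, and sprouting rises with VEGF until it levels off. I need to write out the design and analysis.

Is a single VEGF dose enough here? It would worry me with pluripotent stem cell spheroids that generate endothelial and mural cells together. Those can assemble vessels internally with no supplements, probably using factors of their own, and added VEGF and FGF2 push them toward outward sprouting. The final amount of network is similar, yet drug responses can differ, so both media have to be screened.

These spheroids contain only mature endothelial cells, and they stay compact until they get VEGF. Added VEGF controls the amount of the very thing I am measuring. A full inhibitor series in basal medium would have almost no sprouting to inhibit. I will use the standard design.

1. I will fit the existing VEGF curve and pick a dose giving about 80% of maximal sprouting, which leaves a wide window without saturating the response.
2. I will prepare eight threefold dilutions of each inhibitor in that medium, keeping the solvent concentration constant.
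3. Each plate will carry VEGF plus vehicle as the upper reference, basal medium plus vehicle as the lower reference, and a known inhibitor to show that the assay responds.
4. After 24 hours, I will measure about ten spheroids per well with the labels hidden. I will average within wells, because spheroids sharing a gel are not independent.
5. I will calculate percent sprouting as 100 × (treated − basal)/(VEGF vehicle − basal), then fit a four-parameter logistic curve to obtain each IC50.
6. I will check viability at the active concentrations, so that general toxicity does not pass for potency.
7. I will repeat the experiment with three independent spheroid preparations and rank the compounds by geometric mean IC50, with confidence intervals.

The report will state the VEGF dose and describe the ranking as potency against VEGF-driven sprouting, which is what I was asked for.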